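Infrared analysis of modified cellulose is supposed to show how much polymer has become attached. When the reaction includes a crosslinker, however, separate polymer beads can form and come down with the cellulose. Washing leaves them in place, and the spectrum reports them as grafts.

Similarly, someone who weighs commercial arginine-rich histone as the single protein H3 may be weighing mainly other histones, because the family purifies together. Both methods assign a mixture's entire response to one member, and so overstate it.

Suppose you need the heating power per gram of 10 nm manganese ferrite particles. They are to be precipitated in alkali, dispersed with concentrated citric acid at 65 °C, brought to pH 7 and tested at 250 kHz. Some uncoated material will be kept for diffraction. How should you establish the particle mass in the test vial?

Total metal would invite the same error, with etched material in place of the beads or the extra histones. In iron oxide fluids, this treatment often leaves half the iron dissolved or in fragments too small to heat, making the cores seem inefficient. For manganese ferrite, that is a suspicion to test. Unlike the beads, such species won't come out in a gentle spin, so normalize to mass measured magnetically.

1. Freeze a known volume of final fluid at 250 K and record moment up to 5 T.
2. Subtract the water and holder, then extrapolate the linear high-field region to zero field.
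3. Divide the intercept by the specific magnetization of bare cores of matching size and composition, at that temperature. Don't borrow iron oxide's value.
4. Scale this mass to the heated volume and divide the heating power by it.
5. Compare with the mass implied by total metal. A citrate-free dispersion should give agreement, and a gap in the treated fluid alone would support the suspicion.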